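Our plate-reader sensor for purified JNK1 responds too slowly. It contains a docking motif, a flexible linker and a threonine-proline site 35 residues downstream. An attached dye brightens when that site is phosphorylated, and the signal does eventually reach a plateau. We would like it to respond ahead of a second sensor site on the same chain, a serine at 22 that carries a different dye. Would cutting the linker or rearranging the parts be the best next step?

Exchange the acceptors first, putting serine at 35 and threonine at 22, and match their flanks as far as the dyes allow. JNK1 prefers serine, although favourable neighbours can let threonine win. Trimming should achieve little, because distance has a weak effect between roughly 13 and 43 residues downstream. Keep both sites after the docking motif, since upstream sites barely react. Recalibrate each dye, then compare rates fitted to p(t) = 1 − exp(−kt). This has not held uniformly across labs, so run one shortened linker alongside as a check.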